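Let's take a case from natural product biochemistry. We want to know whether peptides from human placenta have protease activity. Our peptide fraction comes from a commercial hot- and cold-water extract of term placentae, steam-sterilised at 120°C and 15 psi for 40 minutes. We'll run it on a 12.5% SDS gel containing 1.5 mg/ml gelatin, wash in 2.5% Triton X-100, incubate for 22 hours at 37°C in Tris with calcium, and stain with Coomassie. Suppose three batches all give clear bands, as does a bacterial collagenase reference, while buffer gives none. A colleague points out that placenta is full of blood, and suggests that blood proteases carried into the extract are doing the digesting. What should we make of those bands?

Your colleague is right that the starting tissue contains plasmin, leukocyte gelatinases and other proteases, and neither control would reveal their presence. But to make these bands, they would have to survive 40 minutes of steam at 120°C. Zymography can refold enzymes unfolded by SDS, whereas autoclaving also causes aggregation, disulfide scrambling and chemical damage. Even with a sensitive 22-hour incubation, surviving blood enzymes are a poor explanation.

Working backwards from a wrong answer, I would look instead at what happens after sterilisation, when microbial growth during fractionation or spillover from the collagenase lane could introduce enzyme. Three positive batches and a clean buffer lane make sporadic contamination unlikely. Spillover would also reproduce the reference's band pattern, which you can check on the existing gel. A blank taken through the fractionation would cover a shared contaminated reagent.

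I would read the bands as reproducible gelatin-degrading activity in the sterilised peptide fraction, with blood carryover unlikely to be responsible. They don't yet identify the active molecule, particularly as free short peptides would run near the dye front, so discrete bands higher up imply larger species or stable aggregates. Sequencing the bands and confirming cleavage in solution would be the next steps towards assigning the activity to particular peptides.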